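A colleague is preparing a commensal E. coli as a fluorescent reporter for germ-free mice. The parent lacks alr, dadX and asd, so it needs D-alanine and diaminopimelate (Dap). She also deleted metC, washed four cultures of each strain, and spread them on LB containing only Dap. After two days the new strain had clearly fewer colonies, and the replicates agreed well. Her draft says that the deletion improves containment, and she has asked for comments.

The claim so far holds only for LB. Escapees that build weak walls probably lyse there, and every replicate shares that loss, so agreement cannot expose it. Agar that supports such cells can yield roughly ten times more D-alanine escapees, and the advantage of deleting metC may disappear on it. The essential revision is to repeat the comparison on both media.

1. Make the protective agar by autoclaving 75 g/L brain-heart infusion with 20 g/L agar, separately autoclaving 200 g/L sucrose with 10 mM magnesium sulfate, and combining equal volumes.

2. For both media, pour viable-count plates with 200 µg/mL D-alanine and 50 µg/mL Dap, and selective plates lacking D-alanine, Dap, or both. Dap needs its own test, because losing metC or changing strain background can raise Dap escape.

3. Spread the same washed, independent cultures of parent and derivative across all plates. Incubate at 37°C until counts plateau, since two days may miss slow growers.

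4. Restreak each candidate on the selective medium that produced it. A fragile escapee could fail confirmation on LB.

5. Divide confirmed escapees by viable cells plated on each medium. Where nothing grows, give three divided by cells plated as the 95% upper bound, and plate enough to bring it below the target.

6. Report frequencies and parent-to-derivative ratios with confidence intervals for each medium, and rest the containment claim on the highest frequency.

The tenfold gap is known from only a few strains and cannot be used to adjust her existing counts. The media also differ nutritionally, so a gap would not prove osmotic rescue.

She should not discard the deletion merely because the plate difference fades. Methionine in rich agar represses metC, so the gene may matter more where methionine is scarce. Clearance from the mice needs a separate measurement.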